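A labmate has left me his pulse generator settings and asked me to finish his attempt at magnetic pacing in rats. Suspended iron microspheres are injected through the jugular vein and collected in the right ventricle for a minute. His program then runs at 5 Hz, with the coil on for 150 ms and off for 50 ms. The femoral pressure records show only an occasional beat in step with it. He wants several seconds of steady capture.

I should shorten the pulse to 40 ms and leave the coil fully off for the other 160 ms. His timing does reach zero, but probably too briefly for the spheres to loosen and make another strike on the wall. Keeping them attracted for most of the cycle preserves the deposit while losing nearly all pacing. Filling my longer gap with a holding current would do the same, so I will tolerate some washout. This timing is only a starting point, and I will check it against femoral pressure.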